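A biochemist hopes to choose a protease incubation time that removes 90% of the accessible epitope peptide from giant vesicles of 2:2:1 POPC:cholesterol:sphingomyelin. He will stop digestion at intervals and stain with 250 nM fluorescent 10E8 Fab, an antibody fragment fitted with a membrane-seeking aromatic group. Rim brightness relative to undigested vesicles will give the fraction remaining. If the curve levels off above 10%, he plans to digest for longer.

**1. Would a plateau prove that epitope remains?**

No. This conjugate binds bare giant vesicles of this mixture without epitope, so even complete digestion would look unfinished.

**2. What should he do first?**

He should stain peptide-free vesicles with conjugated and unmodified Fab and calculate R, membrane intensity divided by background. If the conjugate exceeds about 1, he should titrate 1–5 mol% DSPE-PEG2000, a polymer-bearing lipid, keeping the least that restores background. Around 3 mol% achieves this here and leaves recognition detectable. Intact epitope should then give signal, while a nonbinding alanine mutant should not. Dismissing the bare-vesicle signal as an artifact would also require background staining of unwashed antigen-negative cells at 250 nM.

**3. How does he choose the time?**

He should find when (R − 1)/(R₀ − 1) reaches 0.1 on coated vesicles, with R₀ the undigested value, using peptide standards to confirm that signal tracks density. That time applies to coated vesicles, since the polymer might alter protease access.

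A classmate asks, "Do we actually know why it sticks with no target there?"

The aromatic group drives it, and on giant vesicles the small-headgroup lipids cholesterol and phosphatidylethanolamine promote it. Digesting peptide removes neither the group nor the cholesterol, so he should set the coating level before running the time course.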